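Why would a rinse make an experiment dirtier? On arrays of dried gene-delivery spots, washing just before or after adding cells can put constructs on the wrong islands. Possibly the moving liquid carries vector or poorly attached cells across. More generally, something laid down in one place needn't stay there once a force acts.

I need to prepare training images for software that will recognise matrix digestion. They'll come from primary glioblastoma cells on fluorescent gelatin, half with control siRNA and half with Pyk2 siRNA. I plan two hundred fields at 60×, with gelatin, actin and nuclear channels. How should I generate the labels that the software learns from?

My gelatin is a deposit like those spots, with crawling cells supplying the force. On the array, moved material gives signal where none belongs. Here it would leave a hole, and labelling all dark pixels would teach the software to overestimate digestion, perhaps erasing a knockdown effect in every later analysis. I can't leave out the cells as one leaves out a wash, so the labels must carry the distinction.

Glioblastoma cells depleted of Pyk2 can pull gelatin into folds and rip it, probably from raised tension, even where controls cause no such damage. I'll annotate raw images from both groups blind, first giving folds and sharp, bright-bordered gaps a class of their own. Only the remainder gets background correction and a common threshold to label digestion. Gaps I can't classify will stay out of the training set.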